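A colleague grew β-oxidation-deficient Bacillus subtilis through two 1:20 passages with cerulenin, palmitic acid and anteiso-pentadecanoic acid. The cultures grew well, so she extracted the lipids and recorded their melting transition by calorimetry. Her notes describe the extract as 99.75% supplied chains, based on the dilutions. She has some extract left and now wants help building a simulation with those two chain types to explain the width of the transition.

A melting curve arises from every lipid present, including those carrying native chains. Her percentage assumes that cerulenin halted synthesis immediately and totally, yet clearance and adaptation can need five to eight passages. That range is thinly supported and cannot reveal her residue. Before simulating, she should analyze the leftover extract as methyl esters by GC/MS and model what she finds. For a true two-chain sample, she should regrow, checking every passage by GC/MS until native species meet her tolerance, and confirm that parallel cerulenin cultures without fatty acids fail to grow.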